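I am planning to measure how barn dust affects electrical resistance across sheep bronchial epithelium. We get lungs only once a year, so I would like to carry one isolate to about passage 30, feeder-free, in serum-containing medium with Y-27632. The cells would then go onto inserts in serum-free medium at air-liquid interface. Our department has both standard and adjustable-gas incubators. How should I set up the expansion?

A resistance reading comes from a sheet of cells that stays sealed as it differentiates, and that ability can depend on how the cells were expanded. Pig airway cells grown feeder-free with Y-27632 at ambient oxygen can look normal at passage 30, yet disintegrate within about two weeks at air-liquid interface. Expansion at 2% O₂ prevents this, for unknown reasons. In sheep, the failure is only a risk and the benefit needs checking.

1. Split the fresh isolate between ambient oxygen and 2% O₂, both at 5% CO₂ and 37 °C with 10 µM Y-27632.
2. Freeze early vials from each arm.
3. At your working passage, differentiate both arms beside early cells, all at ambient oxygen with 10 µM Y-27632.
4. Follow detachment and resistance for 21 days, then stain for cilia and mucins. Growth rate and p63 cannot substitute for this test.

Expose cultures to dust only from an arm that stays sealed and differentiates. If only the early cells manage that, work from the early vials.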